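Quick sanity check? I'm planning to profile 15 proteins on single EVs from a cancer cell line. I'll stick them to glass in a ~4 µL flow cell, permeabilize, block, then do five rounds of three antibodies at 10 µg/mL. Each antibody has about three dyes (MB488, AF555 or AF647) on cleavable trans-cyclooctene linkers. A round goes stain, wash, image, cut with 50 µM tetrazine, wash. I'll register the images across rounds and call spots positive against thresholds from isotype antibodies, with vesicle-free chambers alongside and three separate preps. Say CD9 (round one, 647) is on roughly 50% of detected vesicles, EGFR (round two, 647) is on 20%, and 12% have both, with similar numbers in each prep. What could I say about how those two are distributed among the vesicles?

Your camera sees AF647 regardless of which antibody brought it, so dye surviving from CD9 could be read as EGFR, and isotype thresholds wouldn't reveal that. If there were no EGFR at all, though, nearly every round-two spot would sit on a former CD9 spot. Instead, 8% of all vesicles, or two-fifths of the EGFR positives, had no detectable CD9. Carryover can't explain those, and your isotype and empty chambers cover nonspecific sticking.

To create all the double-positives, residual dye would have to keep 24% of CD9 vesicles above threshold. That is unlikely with linkers designed for release and 50 µM tetrazine in vast excess over bound dye. A residue of a few percent would leave most vesicles carrying a handful of antibodies with no dye or a single one.

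The small excess over chance is more fragile. Independence predicts 50% × 20% = 10% double-positives, against your 12%. Carryover on roughly a tenth of CD9 spots could supply that difference, which an image taken after cleavage and before restaining would show. Vesicle size could also supply it, because larger vesicles tend to carry more of both proteins and cross both thresholds more easily. Either effect would repeat across preps.

You can say that the vesicles are heterogeneous and the markers partly overlap: about 38% show CD9 only, 8% EGFR only, 12% both and 42% neither at your detection limits. EGFR appears on 24% of CD9-positive and 16% of CD9-negative vesicles, which is close to independence, with at most a weak positive association that doesn't establish co-sorting. Selecting on detectable CD9 would miss about 40% of your EGFR-positive vesicles.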